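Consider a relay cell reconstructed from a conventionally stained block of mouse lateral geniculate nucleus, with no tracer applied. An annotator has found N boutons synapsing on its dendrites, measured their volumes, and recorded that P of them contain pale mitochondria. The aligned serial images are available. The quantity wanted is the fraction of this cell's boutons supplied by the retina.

Start with what produces a pale profile. Retinal axons do, but so can interneuron dendrites, through terminals called F2 boutons. If these sources contribute T and F pale boutons respectively, then P = T + F, and P/N exceeds T/N by F/N. A size cutoff cannot isolate T, because the volumes overlap, and it discards small retinal boutons too. Vesicle shape and synaptic symmetry may be unresolvable.

Separation therefore requires connectivity. Being dendritic, F2 boutons can receive synapses as well as make them. Survey the complete membrane of each pale or ambiguous bouton, and assign those doing both to F2. Finding no input is inconclusive, so trace what remains. A dendrite with presynaptic sites implies an interneuron, whereas an axon with pale mitochondria throughout supports retinal identity.

Let R candidates pass and U remain undecided. Since anywhere from none to all of U could be retinal, the putative fraction spans R/N to (R+U)/N, covering classification uncertainty alone.

F has no established value, and observations conflict across laboratories. Obtain yours by counting the pale boutons reassigned to F2.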